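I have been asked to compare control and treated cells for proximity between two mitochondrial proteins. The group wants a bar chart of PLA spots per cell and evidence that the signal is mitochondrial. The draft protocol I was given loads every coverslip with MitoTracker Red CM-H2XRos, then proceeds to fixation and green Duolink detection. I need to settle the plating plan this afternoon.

A quick chart from that protocol could understate the counts, because the dye can reduce PLA spot numbers. It could distort the comparison too, since uptake follows membrane potential, which treatment may change. I will therefore plate two sets per condition and process them together. I will count spots per nucleus only on coverslips that never receive MitoTracker. Their stained twins will show location and mitochondrial content, with immunofluorescence replacing the content measurement if potential differs. The loss is poorly documented, but I can check it by imaging both sets identically.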